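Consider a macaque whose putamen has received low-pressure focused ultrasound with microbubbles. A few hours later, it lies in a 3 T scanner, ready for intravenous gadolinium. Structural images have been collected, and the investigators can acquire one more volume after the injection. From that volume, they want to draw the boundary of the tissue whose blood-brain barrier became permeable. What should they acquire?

A voxel's brightness reflects native tissue, escaped gadolinium and gadolinium in blood. Only the second marks the opening.

MPRAGE makes the first contribution vary strongly, obscuring slight leakage. FLASH reduces that variation but retains the third. Because gadolinium shortens T1 in both locations, separating them requires another property, which is motion.

A long spin echo train loses signal from flowing spins. Hence, acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR 700 ms, TE about 6.4 ms) and outline the remaining tissue enhancement. Practical success is inconsistent across laboratories, so confirm vessel darkening yourself.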